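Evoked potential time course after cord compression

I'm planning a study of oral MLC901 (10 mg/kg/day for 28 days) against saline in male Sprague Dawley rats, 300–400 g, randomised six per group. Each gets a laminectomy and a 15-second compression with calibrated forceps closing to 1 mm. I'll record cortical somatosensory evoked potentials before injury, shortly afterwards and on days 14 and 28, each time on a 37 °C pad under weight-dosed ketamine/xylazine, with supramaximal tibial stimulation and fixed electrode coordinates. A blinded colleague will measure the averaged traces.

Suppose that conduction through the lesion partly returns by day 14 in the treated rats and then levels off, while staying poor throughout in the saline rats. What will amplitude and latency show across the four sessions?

Cortical potentials are sensitive to anaesthesia, and you will be anaesthetising each rat for four recordings. Ketamine/xylazine, however, preserves these responses well compared with volatile agents. To mimic recovery, its effect would have to differ between groups specifically at the later sessions. With the same weight-based dosing, controlled temperature and a baseline under the same drugs, variation in depth should add only scatter that is small beside the effect of compression.

Before injury, both groups should show clear responses of similar amplitude and short latency. Shortly afterwards, amplitude will fall sharply in both, and latency will lengthen wherever a peak survives. Some traces may be flat, leaving latency unmeasurable.

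By day 14, treated rats should regain part of their amplitude as more axons conduct in synchrony. Latency should shorten towards baseline, though it will probably remain prolonged. Their day 28 values should resemble those on day 14. Saline rats will keep small, delayed or absent responses, so the groups separate by day 14 and stay about equally far apart.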